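What could a spider tell you about its RNA after years on a warm shelf in 95% ethanol? Often a great deal, since such specimens can yield thousands of coding sequences. Dehydration probably slows decay, and software can assemble overlapping fragments. Anyone who collects fresh animals without trying the old ones may waste a field season, because information can last far longer than the living state that produced it.

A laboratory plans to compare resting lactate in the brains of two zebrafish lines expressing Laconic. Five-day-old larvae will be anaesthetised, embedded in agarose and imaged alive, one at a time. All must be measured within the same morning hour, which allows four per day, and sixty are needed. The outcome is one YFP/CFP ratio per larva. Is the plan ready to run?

Much of this effort goes into keeping specimens fresh for a single snapshot. Such effort can be unnecessary wherever the detector reads something sturdier than the specimen itself. Fixed larvae would be the shelved spiders, and the sensor's shape might carry the record, as the RNA fragments do. The live plan is valid, but it could spend fifteen mornings on samples obtainable in a few.

In adult fly mushroom bodies, Laconic and Pyronic still reveal relative resting differences after dissection in PBS and 30 to 45 minutes in ice-cold 4% paraformaldehyde. The evidence is limited, and fish may differ, so run one pilot before committing. Bathe freshly dissected larval brains in 40 mM lactate or PBS alone, fix both for 40 minutes, and mount them identically. Lactate should lower YFP/CFP. If that shift stands clear of the scatter, use it to judge sample size, then dissect and fix both lines within the chosen hour. If it doesn't, keep the live schedule.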